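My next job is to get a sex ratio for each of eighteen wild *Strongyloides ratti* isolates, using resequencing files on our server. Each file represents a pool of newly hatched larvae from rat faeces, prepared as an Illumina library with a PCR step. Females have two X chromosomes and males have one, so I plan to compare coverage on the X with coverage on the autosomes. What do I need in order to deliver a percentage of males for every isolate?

Above all, I need to know what pure females look like in these libraries. The usual male fraction, 2(1 − R), assumes that their X:autosome depth ratio is 1. Yet single infective larvae, all XX, average about 0.7 in PCR-amplified Illumina data, probably because the X is slightly poorer in GC. I would be calling that 60% male. Only one dataset stands behind the figure, labs get different results, and it may not carry over to pools, so I need my own measurement.

1. I will get known females, matched to the pools in larval stage, and sequence them by the same protocol.
2. I will map and filter everything identically, then calculate the X:autosome ratio for the females, b, and for each pool, R.
3. I will also compare female X and autosomal depth within bins of equal GC. If a deficit vanishes there, I can try the measured baseline, with GC correction as an alternative. If it persists, I will review the mapping and work from the measured baseline.
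4. Where b is low, I will calculate the male fraction as 2(1 − R/b). Supposing b were 0.75 and R were 0.60, I would get 40% males instead of 80%. The algebra holds if both sexes share the bias and contribute equal DNA per larva, although its practical accuracy is unsettled.

If females are unobtainable, I will plot autosomal depth against GC and try predicting b from autosomal windows that match the X in GC. That is unproven, and any deficit unrelated to GC would still count as males. If only summary depths are usable, I will look for an *S. ratti* female baseline from a similar protocol and treat it as provisional, since it might not transfer.

I will request the females first. If they come out near 1, I keep 2(1 − R), and otherwise I try 2(1 − R/b).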